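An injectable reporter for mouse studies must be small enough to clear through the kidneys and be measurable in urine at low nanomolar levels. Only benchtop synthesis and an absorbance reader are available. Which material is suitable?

Use glutathione-capped gold nanoclusters. Their cores of about 1.5 to 2 nm keep them below the kidney filtration limit of roughly 5.5 nm hydrodynamic diameter, and their peroxidase-like activity amplifies the signal enough for low nanomolar detection by absorbance.

1. Mix gold chloride (HAuCl4) and glutathione in water at final concentrations of 2 mM and 3 mM. Add NaOH to about pH 10 (roughly 14 µL of 1 M per mL), then stir at 70 °C for 24 hours. Left at its natural pH of about 2, the mixture gives far less active clusters. Judge batches by reaction rate rather than glow under UV.
2. Wash thoroughly on 3 kDa spin filters, since free glutathione suppresses the signal. Exchange into PBS and sterile filter.
3. Assay with TMB at pH 3 to 4, since activity falls at neutral pH, following the initial rate at 652 nm. Clusters need far more peroxide than HRP does, so titrate from 0.1 M to a few molar.
4. Confirm your detection limit in spiked mouse urine before dosing. Ascorbate, urate and thiols interfere, so dilute samples and prepare standards in equally diluted urine.
5. Pilot a 100 µL intravenous injection at around 10 µM clusters, collecting urine beforehand and over the next one to two hours. Record volumes to correct for dilution.

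To report protease activity, tether the clusters to a carrier such as neutravidin through a cleavable peptide, so only released clusters reach the urine. If sensitivity falls short, screen several NaOH doses, since pH 10 may not be the optimum. Ultrasmall platinum clusters are another option, though with glutathione they tend to be less active, and their clearance and safety are less established.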